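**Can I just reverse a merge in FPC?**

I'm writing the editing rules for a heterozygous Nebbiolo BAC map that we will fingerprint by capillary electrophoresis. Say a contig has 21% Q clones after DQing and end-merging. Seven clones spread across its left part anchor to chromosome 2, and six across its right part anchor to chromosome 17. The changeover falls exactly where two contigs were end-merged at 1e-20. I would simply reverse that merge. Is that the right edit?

Undo that merge. The anchors change chromosome exactly at the join, which identifies both the error and the step that introduced it.

Reversing merges falls short in a different situation. In heterozygous grapevine, chimeras can form in the initial build or the first rounds of DQing. They tend to keep around 20% or more Q clones, and most remain joined at 1e-60. Their chromosome switch lies inside a contig that existed before merging, so no merge audit finds it. Your switch lies at the boundary between two such contigs, and the 21% does not alter that.

Here is the procedure for your rules.

1. Record the supporting anchors. For end sequences, use repeat-masked reads matching the reference at 90% identity over 80% of their length, with fewer than 5 hits. Both ends of a clone must lie under 300 kbp apart and be consistently oriented. You need two clones per chromosome at minimum, so seven and six are ample.
2. Open the pre-merge build and retrieve the clone lists of the two original contigs.
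3. Restore those contigs, and confirm that each maps to a single region, one on chromosome 2 and the other on chromosome 17.
4. Log the rejected pair so that nobody joins it again in a later merging round.

Don't cut either piece further merely because it still contains many Q clones. If you also want a rule that ranks contigs for inspection by Q fraction, know that it has not behaved the same in every lab. Check first that your contigs at or above 20% are clearly more often chimeric than low-Q contigs of similar size and anchor count, and otherwise screen generally with anchors.

The contig you describe needs neither that comparison nor a stricter rebuild. Reverse the merge and move on.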